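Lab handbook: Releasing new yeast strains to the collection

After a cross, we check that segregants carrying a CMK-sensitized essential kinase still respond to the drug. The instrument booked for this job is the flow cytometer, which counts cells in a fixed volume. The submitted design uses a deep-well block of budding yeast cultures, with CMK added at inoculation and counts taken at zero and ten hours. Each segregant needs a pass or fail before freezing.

1. Base the decision on agar growth. In liquid, kinase activity can start returning within one cell cycle, so even exact ten-hour counts may fail a good segregant. Plates can block growth for days, probably because a few cells share a large drug reservoir.
2. Add 10 mM CMK at 1:1,000 to cooled YPD agar, giving 10 µM. Pour 0.1% DMSO plates to control for the solvent.
3. Equalize densities and spot threefold dilutions of each segregant and an unsensitized parent on both. Dilute to separate colonies so that their size can be judged.
4. Incubate at 30°C for two to three days. Pass segregants that grow poorly or not at all on CMK while the parent is unaffected. Judge each against its own DMSO spots, because the mutations alone may impair growth.
5. For work in blocks, immunoblot substrate phosphorylation before and 15 minutes after adding 20 µM CMK, ahead of recovery. For longer runs, try redosing every 20–30 minutes and confirm by blot.
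6. Check each new kinase in both formats, because other laboratories have had mixed outcomes.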